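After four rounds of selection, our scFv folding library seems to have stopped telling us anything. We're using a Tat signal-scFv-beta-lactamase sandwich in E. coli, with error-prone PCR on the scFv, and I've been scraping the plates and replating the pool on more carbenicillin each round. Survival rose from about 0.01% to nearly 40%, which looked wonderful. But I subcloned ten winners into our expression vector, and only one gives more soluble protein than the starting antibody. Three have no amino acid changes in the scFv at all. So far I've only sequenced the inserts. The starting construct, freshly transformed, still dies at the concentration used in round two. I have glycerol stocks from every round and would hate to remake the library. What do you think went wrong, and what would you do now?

You most likely enriched for host or plasmid backbone mutations. Scraping and replating carries the whole cell forward, so anything that raises resistance wins, and three unchanged scFvs point strongly that way. Your library is probably recoverable from the stocks.

These are the causes I'd consider, likeliest first:

- Backbone mutations may raise copy number or expression, improve beta-lactamase, or alter the signal peptide so that it bypasses Tat. Recloning the inserts removes these.
- Host mutations may reduce permeability or increase efflux. Fresh cells remove these.
- Beta-lactamase from resistant neighbours may shelter passengers on crowded plates. Plate more thinly and restreak winners.

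To tell them apart, retransform plasmids from the three unchanged clones and your good one into fresh cells. In parallel, move their inserts into fresh selection vector. Spot dilutions on a carbenicillin series beside the original isolates and the starting construct. Resistance that follows the plasmid but not the insert is in the backbone, resistance confined to the original isolate is chromosomal, and a sensitive original isolate was a passenger. Whole-plasmid sequencing will identify backbone changes and multimers.

Meanwhile, miniprep the round one and round two pools, amplify the scFvs with a high-fidelity polymerase for about 15 to 20 cycles, and clone into fresh backbone, excluding the signal peptide from the amplicon. Those rounds should retain the most useful diversity. Aim for ten times as many transformants as there were surviving colonies.

Select at the lowest concentration that reliably kills the parent, plus twofold and fourfold higher, and reclone between rounds. Carry the unmutated construct through the same procedure, so that any rise in its survival warns you of the same problem. Two rounds may be enough.

Then screen a few dozen clones for soluble yield and antigen binding, since this selection doesn't require the antibody to keep working. If resistance follows an insert without improving solubility, test it in a tatC deletion, where a true Tat substrate should lose resistance. Keep your one good clone as a positive control and possible next parent.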